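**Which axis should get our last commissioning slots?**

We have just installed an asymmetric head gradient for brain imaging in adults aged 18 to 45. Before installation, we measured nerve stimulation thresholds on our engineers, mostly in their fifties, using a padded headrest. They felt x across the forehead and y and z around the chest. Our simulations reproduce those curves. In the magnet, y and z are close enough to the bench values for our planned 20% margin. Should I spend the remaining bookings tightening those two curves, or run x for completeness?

**Best answer**

Give the bookings to x. Agreement on y and z cannot vouch for the left-right axis, which stimulates the face and can drop about twice as far on moving into the scanner. That could use up your whole margin, however well the simulations fit.

You have two reasons to expect inflated bench values. First, nobody imaged head position. Each centimeter footward can add around 20 mT/m on x while changing the other axes much less, and the shoulders make outward errors the likely kind. Second, age raises thresholds most on x, and your engineers are older than your participants.

Here is how I would proceed:

1. Book 20–30 volunteers spanning 18 to 45, as individual thresholds vary over twofold. Retesting the engineers only checks the setup.
2. Seat the head as deeply in your real RF coil as you ever will, and measure the glabella-to-isocenter offset on a localizer.
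3. For several rise times, step up to first sensation, narrow it down, and log its location. Repeat with the head 2 and 4 cm footward to get your position slope.
4. Fit the yes/no responses with logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ, where τ is zero-to-peak rise time, G is zero-to-peak amplitude, and φₖ are mean-centered age and offset. Keep anyone who reaches the hardware maximum without sensation.
5. Compute G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2 for your younger participants at full insertion. Half will feel that amplitude, so set limits accordingly.
6. Before merging in bench data, compare at equal age and position. The remaining difference divided by your slope is the displacement needed to explain it. Ask whether that distance is believable.

If x proves restrictive, deliberate footward placement buys performance until distortion and resolution loss take over beyond about 2 cm. These magnitudes come from a single coil, and the shares due to age, position, and anatomy are unsettled, so trust your own slope.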